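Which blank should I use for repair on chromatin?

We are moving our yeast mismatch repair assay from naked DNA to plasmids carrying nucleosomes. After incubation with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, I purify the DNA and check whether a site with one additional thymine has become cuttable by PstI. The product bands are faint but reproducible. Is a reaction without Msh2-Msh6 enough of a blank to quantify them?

Best answer: No. Make a chromatin blank lacking just polymerase, and subtract its cleaved percentage from your full reaction's. PstI can cut the normal strand of an uncorrected site. If Mlh1-Pms1 has incised the thymine-bearing strand within about five nucleotides, the DNA separates into convincing product bands. Your blank needs Msh2-Msh6 and all the other nicking factors to reveal this.

Dropping Msh2-Msh6 can also release strand displacement by polymerase δ, exaggerating background, so don't subtract that reading. Check recognition using Msh2-Msh6(F337A), which binds mispairs poorly yet still restrains displacement.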